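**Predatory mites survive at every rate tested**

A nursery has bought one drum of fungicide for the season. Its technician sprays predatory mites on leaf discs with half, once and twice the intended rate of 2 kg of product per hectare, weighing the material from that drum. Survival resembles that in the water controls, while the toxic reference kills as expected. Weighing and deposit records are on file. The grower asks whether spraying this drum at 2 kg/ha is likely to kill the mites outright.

Unexpectedly good survival can mislead when rates are expressed as active ingredient and calculated from a label. A pack may hold less than it declares, so the substance appears safe at a dose that was never applied. That situation calls for chemical analysis of the product and spray solutions.

Here the question concerns kilograms of product, and the drum tested is the drum that will be used. Whatever its strength, it is the same in the laboratory and on the crop. An assay would not change the answer, so make the ordinary checks.

1. Confirm the preparation. Product mass (g) equals the target rate (g product/ha) multiplied by batch volume (L) and divided by deposit (L/ha). For 2,000 g/ha, a 0.5 L batch and 200 L/ha, the records should show 5.00 g.

2. Confirm that the drum's contents were mixed before sampling and that each suspension was stirred as it was loaded.

3. Review the deposits from before, during and after the series. A deposit of 1 µL/cm² equals 100 L/ha, so 200 L/ha corresponds to about 2 mg/cm² of a dilute aqueous spray.

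4. Multiply the product concentration (g/L) by the recorded deposit (L/ha), and check that the treatments reached the intended 1, 2 and 4 kg/ha.

5. Compare treated and control survival, with confidence intervals, to see how large an effect could have been missed. The toxic reference already shows that the system can detect a harmful spray.

6. Report the rates as formulated product, identifying the drum and the observation period.

If these checks are satisfactory, accept the result. Tell the grower that this material caused no detectable extra mortality at up to twice the planned rate under the test conditions, and is unlikely to kill the mites outright at 2 kg/ha.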